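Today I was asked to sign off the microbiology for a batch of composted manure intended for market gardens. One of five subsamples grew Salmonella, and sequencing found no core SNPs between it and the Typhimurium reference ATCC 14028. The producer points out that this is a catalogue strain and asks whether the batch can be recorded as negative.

I cannot cancel a positive on that basis. This strain has descendants in livestock and the environment whose core genomes match laboratory stocks exactly. I will ask whether the testing laboratory handled it and when, trace the manure's sources, and have fresh compost cultured elsewhere. I will also search the assembly for engineered markers, which indicate laboratory origin, and newly acquired natural plasmids or prophages, which favour time outside. Usually neither appears, leaving the question open. Bench contamination remains possible, but for now the detection stands with its source unresolved.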